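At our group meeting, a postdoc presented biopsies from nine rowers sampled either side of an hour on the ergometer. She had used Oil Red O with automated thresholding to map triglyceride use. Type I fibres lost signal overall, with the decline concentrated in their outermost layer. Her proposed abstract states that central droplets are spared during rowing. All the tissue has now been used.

Calling the central droplets spared could mistake undetected depletion for absent depletion. Oil Red O skews signal outwards, and it can show a stable centre where BODIPY 493/503 reveals about as much loss as at the edge. Automated thresholding simply applies that bias consistently.

With no tissue left, she must narrow the claim. She should calculate 100 × stained area / fibre area and lead with the overall decline in type I fibres, which depends less on the dye. The abstract could add: "Peripheral staining decreased, but central depletion may have gone undetected." It should claim neither central sparing nor preferential peripheral use.

Next time, she should stain paired, fixed cryosections with BODIPY for 20 minutes in darkness after fibre-type and laminin labelling, and image within about a day. She can then compare the centre with 2 µm and 5 µm bands and test the region-by-time interaction. The evidence favouring BODIPY is slim and does not prove it unbiased, so she should also reserve tissue for electron microscopy.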